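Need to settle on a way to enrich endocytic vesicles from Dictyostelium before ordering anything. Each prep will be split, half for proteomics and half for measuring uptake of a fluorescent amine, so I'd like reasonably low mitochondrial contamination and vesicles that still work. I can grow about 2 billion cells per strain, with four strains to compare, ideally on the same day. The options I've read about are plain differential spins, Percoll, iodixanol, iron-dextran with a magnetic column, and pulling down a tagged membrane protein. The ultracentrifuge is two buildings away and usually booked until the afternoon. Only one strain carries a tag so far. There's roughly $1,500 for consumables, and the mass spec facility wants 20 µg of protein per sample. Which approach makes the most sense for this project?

I'd use iron-dextran and magnetic columns. This gives functional vesicles with few mitochondria, needs no tag or ultracentrifuge, and should comfortably yield 20 µg. It should fit your budget, especially with a borrowed magnet.

Start by feeding cells 1 to 2 mg/mL iron-dextran for 60 minutes. Wash, then break them through a 5 µm filter in cold 210 mM sucrose, 20 mM HEPES-Tris, pH 7.3, with protease inhibitors. Load the postnuclear supernatant, wash, and elute off the magnet. Work quickly and keep monovalent ions below about 25 mM throughout, since more may clump the vesicles and drain their acidity. Assay uptake fresh with MgATP.

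Pilot one strain with a no-iron control, checking mitochondrial carryover and fluorescence quenching. Salt sensitivity varies between labs, so also test uptake with and without KCl. Compare fluid uptake across strains too, since poor feeders will bias recovery. If they differ greatly, use Percoll in a high-speed centrifuge, accepting more mitochondria.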